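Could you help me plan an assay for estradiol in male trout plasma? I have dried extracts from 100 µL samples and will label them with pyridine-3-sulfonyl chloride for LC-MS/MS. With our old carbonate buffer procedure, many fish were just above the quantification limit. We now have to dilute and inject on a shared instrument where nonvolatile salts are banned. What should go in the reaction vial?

A hasty switch to DMAP, the familiar catalyst, could leave your low fish unquantifiable. With this reagent, expect less than half the product you had in carbonate, and a quantification limit two to three times higher. An isotopic standard cannot recover that signal. Use quinuclidine, which should match the buffer.

Add your reagent and quinuclidine free base in acetonitrile to each residue. Provide enough base for the HCl released, with another equivalent if the reagent is a hydrochloride. Try 60 °C for 15 minutes. Those conditions come from dansylation, so adjust time and base concentration in replicate spiked extracts until the signal levels off.

The evidence for this choice is limited, so label equal amounts of estradiol with quinuclidine and with carbonate, and desalt both identically. Aim for equal absolute product areas, since internal standard ratios conceal losses. Then check ion suppression, divert the early base peak to waste, and establish your limit in trout plasma.

Keep your DMAP for the activated aryl fluoride MPDNP-F, with which it does work.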